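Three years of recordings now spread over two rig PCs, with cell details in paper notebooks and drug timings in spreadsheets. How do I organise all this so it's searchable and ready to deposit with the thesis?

Build one master index with a row per recording file, pointing to a single read-only archive. A spreadsheet exported as CSV is enough.

- Copy both PCs to backed-up institutional storage first, keeping a second copy elsewhere. Keep the original filenames under separate rig folders, since names may collide and your notebooks refer to them.

- Generate the index by script, extracting paths, dates and protocols from the file headers (pyABF works for Axon files).

- Give each cell an ID, such as 20240315_rigA_c02, and add it to the index. In a separate cell sheet, record constructs, solutions, quality measures, notebook page and any reason for exclusion.

- Merge the drug timings into one sheet with a row per application, giving cell ID, filename, compound, concentration, units, and start and end times. Standardise compound names, and check some timings against traces because rig clocks drift.

- Scan the notebooks, but transcribe the cells behind thesis figures first, noting which figure each supports. The rest can make do with a page reference.

Try this on one figure before tackling all three years. If you can rebuild it from the sheets and raw files alone, the structure works.

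Deposit the raw files, CSVs, analysis scripts and a README explaining the columns in your university repository or Zenodo. Ask the library now about size limits and embargoes, and convert to NWB only if your funder or repository expects it.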